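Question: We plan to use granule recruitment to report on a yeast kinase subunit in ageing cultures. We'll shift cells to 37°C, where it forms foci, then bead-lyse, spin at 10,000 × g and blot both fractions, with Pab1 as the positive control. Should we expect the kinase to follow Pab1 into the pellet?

Best answer: Not necessarily, because you are asking one protein to vouch for another through a disruptive preparation. Such treatments remove vulnerable components first, and controls tend to be sturdy. When protease is used to shave bacteria with leaky envelopes, for instance, it also destroys soluble internal proteins, while an anchored control survives, possibly because it is harder to reach.

Here Pab1 could stay in the pellet while the kinase slips into the supernatant, and you would underestimate recruitment or miss it altogether.

Proteins in mild-heat foci can be lost during native fractionation, probably because they are loosely held. Split every culture as stress ends, including unstressed ones. Process half natively. Give the rest 1% formaldehyde for an hour in ice water, then 0.1 M glycine, before lysis. Reverse the crosslinks at 95°C for 20 minutes before blotting. Evidence for this rescue is thin, so require enrichment over fixed unstressed cells and check that Pyk1 stays soluble.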